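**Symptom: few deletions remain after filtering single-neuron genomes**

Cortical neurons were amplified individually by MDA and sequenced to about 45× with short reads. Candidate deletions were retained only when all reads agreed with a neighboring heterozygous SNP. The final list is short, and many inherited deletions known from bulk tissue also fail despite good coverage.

**Cause.** Mismapped or mis-clipped deletion reads resemble reference, so requiring perfect agreement discards roughly 30% of real events.

**Fix.** Permit one non-supporting read on the deleted haplotype, but no supporting reads on the opposite one. Require at least two supporting reads.

Then control the extra artifacts in each neuron. Calculate T(c), the candidates with c supporting reads divided by the positions with c phaseable reads. Fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)), using nonnegative parameters. Keep calls reaching the lowest cutoff where ΣE/ΣT, summed upward, is below 0.1. Exclude neurons without a successful, decaying fit.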